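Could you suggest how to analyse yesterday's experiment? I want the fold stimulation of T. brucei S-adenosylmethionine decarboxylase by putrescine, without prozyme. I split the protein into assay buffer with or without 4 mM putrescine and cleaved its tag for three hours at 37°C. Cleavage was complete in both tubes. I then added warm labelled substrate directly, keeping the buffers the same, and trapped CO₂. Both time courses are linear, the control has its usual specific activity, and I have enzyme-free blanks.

Subtract the blanks, fit both slopes, and divide the putrescine slope by the control slope.

That calculation can underestimate stimulation when this enzyme first meets putrescine at the start of the assay, because activation appears slow even at millimolar levels. The usual precaution is about two hours at 37°C for both arms before substrate. Your cleavage step already supplied three hours under those conditions, and your control kept its activity. You need no further incubation, so report the ratio with its uncertainty and the substrate concentration.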